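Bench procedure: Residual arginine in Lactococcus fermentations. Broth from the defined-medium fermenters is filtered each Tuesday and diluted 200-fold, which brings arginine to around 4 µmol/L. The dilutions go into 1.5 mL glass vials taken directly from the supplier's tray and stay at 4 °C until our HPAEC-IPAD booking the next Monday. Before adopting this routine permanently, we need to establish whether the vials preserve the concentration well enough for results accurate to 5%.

1. Refrigerate water-filled vials on Tuesday, and prepare more on Monday. Water reveals added signal, which an adsorption test can miss.
2. Quantify both sets at arginine's retention time. Unwashed glass yields an overlapping peak that increases with age and could inflate these samples by about half. That estimate is tentative, so measure it.
3. Reject the vials if stored water reads above 0.2 µmol/L, since that is 5% of our level.
4. Replace them with polypropylene throughout and repeat the check, because Monday's standards cannot compensate for six days of accumulation.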